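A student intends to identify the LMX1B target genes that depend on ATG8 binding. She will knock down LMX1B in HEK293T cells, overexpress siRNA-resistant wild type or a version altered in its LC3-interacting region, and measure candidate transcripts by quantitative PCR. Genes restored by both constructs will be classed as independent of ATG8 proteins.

Question 1: Why would a double-alanine mutant checked only against LC3B mislead her?

It would look binding-deficient while retaining most of its partners. In this system, it loses appreciable binding only to LC3B and GABARAP-L2 and drives transcription much like wild type. Genes that need ATG8 binding could therefore be classed as independent.

Question 2: How should she choose the rescue construct?

Taking the aromatic residue as 0, she should make a −1 through +8 deletion alongside the 0/+3 substitution. She should compare both with wild type in replicate pull-downs using all six GFP-tagged paralogs, with GFP-only and p62 controls, normalizing to 5% inputs and recovered bait. A usable mutant shows much weaker binding wherever wild type binds. For LMX1B, that is the deletion.

Question 3: What does failed rescue by the deletion mean?

It probably reflects lost ATG8 binding, but shortening the protein could cause a separate defect. She should confirm normal abundance, localization and DNA binding, then shortlist the genes restored by wild type but not by the deletion.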